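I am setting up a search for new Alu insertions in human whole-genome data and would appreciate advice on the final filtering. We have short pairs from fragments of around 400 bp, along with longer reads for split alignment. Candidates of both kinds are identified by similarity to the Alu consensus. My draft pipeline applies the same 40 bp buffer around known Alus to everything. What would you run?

Exclude every candidate within 200 bp of a 7SLRNA annotation, and exclude pair-only candidates within one fragment length of a known Alu, using the upper end of your size distribution. Let uniquely anchored long split reads skip that second rule.

Your draft overlooks 7SL, the separately annotated ancestor of Alu, whose reads also match the consensus. Its buffer is also too small for ordinary pairs, which reach reference Alus from hundreds of bases away. Split alignment has no such dependence on fragment size.

These widths are lightly tested, so check for leftover clustering beside both masks.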